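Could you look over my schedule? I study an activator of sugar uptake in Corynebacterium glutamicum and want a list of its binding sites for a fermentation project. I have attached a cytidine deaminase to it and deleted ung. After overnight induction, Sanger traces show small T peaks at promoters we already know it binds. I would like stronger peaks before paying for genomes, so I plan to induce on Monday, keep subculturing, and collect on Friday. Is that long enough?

It may be too long. With these fusions, the edited share of a culture can top out around 24 hours and then shrink at all the promoters you follow. Each edit is inherited, but its carriers probably divide more slowly because of mutations elsewhere in their genomes. Fresh inducer and light dilution do not guarantee further gains.

On Monday, induce three independent cultures at an OD600 of about 1.0, together with empty-vector and deaminase-only controls. Every 12 hours, freeze a pellet and dilute fivefold into medium with inducer. Continue through Thursday.

Next, amplify several known promoters, both strong and weak, from each pellet. Score the most edited position in each trace and let those curves choose your harvest, since the one-day optimum may not hold in Corynebacterium. If all the curves turn downward together, that alone is no reason to rebuild your plasmid.

Sequence the best time point to about 100-fold coverage. Keep variants common to all three cultures and absent from the parent and controls, and check new targets with a binding assay.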